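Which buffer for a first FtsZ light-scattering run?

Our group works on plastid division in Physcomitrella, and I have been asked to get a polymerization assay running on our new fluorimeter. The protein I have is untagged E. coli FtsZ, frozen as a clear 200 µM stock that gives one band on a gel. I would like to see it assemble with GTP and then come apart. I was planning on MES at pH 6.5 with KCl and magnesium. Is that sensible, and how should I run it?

Best answer: Yes, use the MES buffer.

Buffer choice becomes a problem with recombinant Physcomitrella FtsZ1-2 and FtsZ2-1. Those two proteins aggregate at acidic or neutral pH and at higher salt, so they are assayed in sodium-free glycine at pH 10 with glycerol. Your protein comes from E. coli and assembles well in conventional buffers, so the ordinary procedure applies.

1. Prepare 50 mM MES, adjusted to pH 6.5 with KOH, with 50 mM KCl and 10 mM MgCl₂. Filter it, because dust causes spikes in the trace.
2. Thaw the protein on ice, centrifuge it in the cold to remove any aggregates, and measure the concentration of the supernatant.
3. Set both excitation and emission to 350 nm, choose narrow slits, and hold the cuvette at 30 °C.
4. Dilute the protein to about 12 µM in the buffer. Let it warm up and record a baseline for two minutes.
5. Add neutralized GTP to 1 mM and mix gently without making bubbles. Scattering should rise within seconds. If the detector saturates, reduce the gain and start again with a fresh sample.
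6. Keep recording until the signal falls as the GTP runs out. If that takes inconveniently long, repeat with 0.2 mM GTP to shorten the plateau.
7. Run one control with GDP in place of GTP and another with GTP but no protein. Both should stay essentially flat.
8. Repeat each condition three times at the same instrument settings, and subtract each trace's own baseline before comparing them.

A rise that requires GTP and reverses when it is used up is good evidence of polymerization. Bundling also increases scattering, so avoid reading signal height directly as polymer mass. If you want to see what has formed, negatively stain a sample taken during the plateau.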